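Five microlitres of 2% albumin contain 100 µg of protein. Fat cells isolated in albumin retain some despite washing, and have little protein themselves, so a total protein assay substantially overstates their contribution. The general difficulty is that an assay responds to everything it can detect, whatever its origin.

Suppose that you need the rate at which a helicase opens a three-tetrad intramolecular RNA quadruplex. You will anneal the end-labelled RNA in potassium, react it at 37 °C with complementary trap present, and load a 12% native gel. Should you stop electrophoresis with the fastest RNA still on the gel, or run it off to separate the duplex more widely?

The longer run relies on a product that carries no record of its source, so competing sources would be counted as the intended one. Potassium also supports intermolecular quadruplexes, and their strands swell the duplex band much as albumin swells the protein reading. You might publish a rate for a fold that never opened. Albumin can simply be left out, but this contributor forms from the substrate itself and needs measuring.

Choose the shorter run. Intermolecular quadruplex can account for the entire product, so the evidence for intramolecular unfolding must be loss of that form's own band, usually the fastest.

1. Include folded RNA alone, a duplex marker and lithium-annealed RNA, in which the slow intermolecular band should fade.
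2. Divide each band by the sum of all RNA in its lane, including time zero and controls.
3. Test across replicates whether the intramolecular fraction drops more than with trap alone.
4. If so, fit its decline to c + A·exp(−kt), reporting the apparent rate and starting abundance.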